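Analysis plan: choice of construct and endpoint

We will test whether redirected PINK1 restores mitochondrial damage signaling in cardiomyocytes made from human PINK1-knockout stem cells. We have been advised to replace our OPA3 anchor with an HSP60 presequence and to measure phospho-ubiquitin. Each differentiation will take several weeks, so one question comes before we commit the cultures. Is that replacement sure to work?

It is likely but not certain in cardiomyocytes. Presequence targeting supports activation in more than one human cell line, whereas OPA3-anchored PINK1 is abundant but inactive in Flp-In T-REx HEK293 cells. Anchor results vary among laboratories, so one pilot differentiation will compare that fusion, wild type, inactive D384A and HSP60 1–27 joined to uninterrupted PINK1 111–581. Each will receive vehicle or 10 µM CCCP for 3 hours. We expect the depolarized HSP60 fusion to approach wild type in phospho-Ser65 ubiquitin, and on that result will commit the remaining cultures to this construct and endpoint.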